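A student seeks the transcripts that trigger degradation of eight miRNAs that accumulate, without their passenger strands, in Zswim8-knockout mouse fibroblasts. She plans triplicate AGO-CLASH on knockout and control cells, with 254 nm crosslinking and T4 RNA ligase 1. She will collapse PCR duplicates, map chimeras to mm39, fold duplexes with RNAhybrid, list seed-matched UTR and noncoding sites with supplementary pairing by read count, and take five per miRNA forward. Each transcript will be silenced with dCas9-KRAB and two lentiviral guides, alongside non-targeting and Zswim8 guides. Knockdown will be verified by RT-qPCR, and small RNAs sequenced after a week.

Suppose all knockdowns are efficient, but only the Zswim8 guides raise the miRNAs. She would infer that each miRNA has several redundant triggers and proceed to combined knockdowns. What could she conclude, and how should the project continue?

A rise in miRNA after silencing requires that the silenced transcript account for an appreciable share of its degradation. Flat levels could therefore reflect redundancy, but I would expect exactly the same result if the true trigger had never been among the five tested. Indeed, a few triggers sharing the work might each give a partial rise, and complete masking for all eight miRNAs makes me suspect a common problem in candidate selection.

Technical failure seems less likely. The knockdowns are efficient, and the Zswim8 guides show that a week is long enough and sequencing sensitive enough to reveal stabilisation. Unchanged passenger strands argue against increased production in the knockout. Residual transcript could sustain some decay, but that is a strained explanation for eight failures.

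So what does a chimera count measure? It reflects transcript abundance, AGO occupancy, and crosslinking and ligation efficiency, none of which establishes degradation. Abundant ordinary targets with some supplementary pairing could outrank a scarce trigger that destroys many miRNA molecules in succession, although results differ between labs on how poorly chimera counts predict triggers. True trigger complexes should be short-lived in control cells and accumulate without ZSWIM8, yet her ranking does not use that contrast.

Her filter also discards coding sequences. Ribosomes tend to displace AGO there, weakening ordinary repression, but ZSWIM8 recognition depends on the pairing and the resulting AGO conformation. An extensively paired coding site could therefore work, and might already be in her reads. Combining knockdowns of the wrong transcripts would never reveal it.

She can conclude only that no tested transcript appears individually necessary at the depletion achieved. I am fairly confident that missed triggers are the greater risk, though unsure where they lie. I would postpone combined knockdowns and make two changes to the existing analysis. She should search whole transcripts, including coding regions, and rank extensively paired sites by enrichment in knockout over control, adjusted for each miRNA's abundance. The new candidates can then go through her existing single-knockdown test.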